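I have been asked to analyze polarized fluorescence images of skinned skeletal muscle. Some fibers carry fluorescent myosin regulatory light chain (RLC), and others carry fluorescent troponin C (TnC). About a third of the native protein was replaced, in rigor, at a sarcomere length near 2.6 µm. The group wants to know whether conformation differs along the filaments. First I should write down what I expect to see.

The exchange happened in rigor, when crowded overlap regions probably admit protein slowly. That apparently outweighs any loosening of RLC on strained heads. I therefore expect RLC to be brightest in the largely exposed P-zone, near the filament center, and TnC in the I-band.

Brightness would thus mislead me about conformation. I will fit each zone's label density ρ, then its orientation order parameter, using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where PSF ⊗ means convolution with the microscope's blur. Reports differ between labs, so I will also test a uniform-density fit.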